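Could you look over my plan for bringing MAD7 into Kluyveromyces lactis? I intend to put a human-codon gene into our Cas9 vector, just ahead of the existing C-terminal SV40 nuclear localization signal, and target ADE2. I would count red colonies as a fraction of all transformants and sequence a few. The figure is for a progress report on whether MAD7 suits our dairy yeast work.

Most people carry the Cas9 signal over, but a poor score then cannot distinguish an unsuitable enzyme from an unsuitable fusion. In Komagataella phaffii, human-codon MAD7 disrupts GUT1 roughly ten times as often, or more, when a signal from that yeast's Set7 protein replaces SV40. Your yeast may have different preferences, so compare before committing.

Build two plasmids that differ only in their single C-terminal signal, SV40 or Set7. Give both the same two or more ADE2 guides beside TTTN motifs, as individual guides can be inactive. Transform equal amounts alongside a Cas9 control against ADE2, and record colony yield as well as the red fraction. If both MAD7 versions do badly, try another coding sequence with both signals.

Should Set7 win, you could safely write, "The Set7 signal increased ADE2 disruption with this MAD7 gene and these guides." Writing that it reduced toxicity or improved nuclear import would go too far, as would declaring MAD7 unsuitable from SV40 alone. Hold the report until you have both figures.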